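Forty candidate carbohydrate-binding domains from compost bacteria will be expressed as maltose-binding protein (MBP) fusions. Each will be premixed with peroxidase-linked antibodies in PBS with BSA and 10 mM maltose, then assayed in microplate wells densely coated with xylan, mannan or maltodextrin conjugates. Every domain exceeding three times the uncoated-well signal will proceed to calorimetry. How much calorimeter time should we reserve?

The booking depends on the hit rate, and every candidate carries the same extra binding site, masked by a competitor weaker than one of the coatings. In that arrangement the surface can capture protein despite an apparently overwhelming excess of competitor, probably in part because antibody-linked molecules attach at several points. An uncoated well cannot reveal this.

If MBP stays on the maltodextrin coating, as many as forty domains could qualify, and you would spend weeks measuring the tag. I can't say that this will happen in your plates. It can on glycan arrays, where maltose at 10 mM, some 10,000 times its Kd, may leave MBP on maltotriose and longer chains. Maltotriose has about sixfold higher affinity and removes those array signals.

Before booking, run one plate of MBP alone at the candidates' molarity, with identical detection. Compare no competitor, your maltose buffer, and 10 mM maltotriose with a 15-minute preincubation and 1 mM in every wash. A working block should bring the maltodextrin wells down to background. If signal persists, try less protein or more maltotriose in the washes. Maltotriose may also inhibit real starch-binding domains, so assess that activity with another tag. Then screen under the verified conditions, and reserve time only for candidates that bind reproducibly to coatings on which blocked MBP is negative.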